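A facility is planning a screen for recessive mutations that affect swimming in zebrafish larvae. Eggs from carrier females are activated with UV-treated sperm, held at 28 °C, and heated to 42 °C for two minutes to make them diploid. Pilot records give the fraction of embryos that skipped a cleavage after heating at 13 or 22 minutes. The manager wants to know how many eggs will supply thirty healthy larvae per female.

The usual estimate divides thirty by the best stalling fraction, which wrongly counts every doubled embryo as healthy. A usable larva must both double its genome and tolerate heating, and tolerance depends on the stage heated. It peaks in the roughly two-minute gap between pronuclear fusion and first prophase, near 18 minutes, which both pilot times miss. Pilot that start and its two-minute neighbors. Because losses occur successively, eggs needed = 30 ÷ (fraction stalling cleanly × fraction of those looking normal × fraction of those inflating swim bladders). Measure all three, since better tolerance does not guarantee more larvae per egg.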